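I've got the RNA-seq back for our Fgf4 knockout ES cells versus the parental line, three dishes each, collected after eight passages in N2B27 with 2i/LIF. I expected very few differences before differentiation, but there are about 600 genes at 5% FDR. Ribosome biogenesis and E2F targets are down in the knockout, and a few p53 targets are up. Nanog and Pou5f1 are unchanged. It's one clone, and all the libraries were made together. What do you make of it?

Your knockout looks to be growing more slowly under mild stress, while remaining pluripotent. My best bet is the eight serum-free passages: Fgf4-null cells can slow severely in long-term 2i/LIF, even though MEK is already inhibited. The cause is unknown, but many of your 600 genes could simply reflect slow growth. A clonal defect, such as aneuploidy, is the other serious candidate, and three dishes of one clone can't separate them.

Compare both lines' doubling times over several passages on fibronectin in 2i/LIF with and without 10% FBS. If serum narrows the gap, repeat the RNA-seq on early stocks of both maintained that way, removing serum at least a day before harvest. Otherwise, try 0.3 and 0 µM PD0325901, keeping CHIR and LIF. Include FGF4 (25 ng/ml, with heparin) without PD, since the inhibitor could mask rescue.

Meanwhile, plot fold changes by chromosome to spot aneuploidy, and check mycoplasma and harvest density. Confirm key genes in two independent knockouts and an unedited sister clone before attributing them to Fgf4.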